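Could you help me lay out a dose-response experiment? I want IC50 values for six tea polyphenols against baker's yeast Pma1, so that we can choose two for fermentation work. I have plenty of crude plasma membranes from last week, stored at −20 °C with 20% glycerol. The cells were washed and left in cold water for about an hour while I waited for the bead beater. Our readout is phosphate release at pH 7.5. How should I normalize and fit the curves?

The natural first move is to set solvent wells to 100%, set vanadate wells to zero, and fit between them. With your membranes, that whole window could belong to other enzymes. The wait in water starved the cells, which costs about 80% of Pma1 activity, and freezer storage roughly halves the remainder despite glycerol. You could be ranking inhibitors of the oligomycin-sensitive background.

1. Make new membranes straight from glucose-fed cells and run the curves that day. This matters most.
2. At every dose, including solvent alone, run wells with no further inhibitor, with 400 µM vanadate and with 40 µM oligomycin.
3. Subtract the oligomycin-sensitive rate from the vanadate-sensitive rate. Your strain must lack oligomycin-resistant transporter variants for this to work.
4. Express each corrected rate relative to the corrected solvent control, and fit against log concentration.

Storage losses are not well established across conditions, so pilot an old aliquot beside the new batch. If its corrected signal is within replicate scatter, it cannot support an IC50.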